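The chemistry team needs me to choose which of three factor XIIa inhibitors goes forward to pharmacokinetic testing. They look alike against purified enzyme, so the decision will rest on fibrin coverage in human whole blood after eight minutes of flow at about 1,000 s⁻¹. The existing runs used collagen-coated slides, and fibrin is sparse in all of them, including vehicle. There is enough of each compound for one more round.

I can't rank compounds by how much they remove from an almost empty image, and repeating the collagen runs won't give me more range. I need a surface that produces substantial fibrin while still responding to factor XIIa blockade. Collagen with immobilised tissue factor (TF) can do that, despite the expectation that TF bypasses the target. I'll base the ranking on it.

Each slide gets two 2 µL spots of fibrillar collagen I at 50 µg/mL. After an hour I'll rinse, put roughly 500 pM TF on the downstream one, and block. Before spending any compound, I'll vary TF in runs with vehicle and corn trypsin inhibitor (CTI), until vehicle fibrin builds chiefly from four to eight minutes. This pilot matters because the evidence is thin and experience elsewhere is inconsistent. If CTI changes nothing, the TF coating needs more adjustment.

For every donor, I'll run vehicle, each candidate at a matched concentration, CTI (40 µg/mL, in the collection tube), inactivated factor VIIa (1 µM), and the last two combined. Blood gets recalcified right before the inlet, ten volumes to one of buffer with 63 mM CaCl₂ and 32 mM MgCl₂. I'll photograph platelets and fibrin at two-minute intervals, count only fibrin signal brighter than platelet-bound fibrinogen, and log onset times.

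I'll accept the assay if TF hastens fibrin, inactivated factor VIIa reduces it, and the two references suppress more together than separately. Then I'll compute Δ = vehicle coverage − candidate coverage for each donor and surface, reporting baselines and Δ(with TF) − Δ(without TF). Percentages from near-background collagen values stay out.

The candidate with a consistently larger Δ on collagen/TF goes forward, and differences within donor scatter count as a tie. Activity on TF alone won't mark a candidate as nonselective. My ranking will apply to this shear and coating only.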